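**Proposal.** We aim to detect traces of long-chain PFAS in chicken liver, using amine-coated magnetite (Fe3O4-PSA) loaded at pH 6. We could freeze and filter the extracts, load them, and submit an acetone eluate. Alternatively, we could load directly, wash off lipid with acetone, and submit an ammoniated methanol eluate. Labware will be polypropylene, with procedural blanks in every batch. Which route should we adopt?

**Review.** Background PFAS from equipment is the usual worry, but your labware and blanks address it equally for both routes.

I am more concerned that the second route discards something after the target has been collected. When the part removed is unlike the part kept, even flawless measurement misdescribes the original. Trimming a retina's sparse edge, for instance, lowers its cell count while raising its apparent density. Your trimming is the acetone wash, which may be much richer in PFAS than the final eluate. Contaminated livers could then test negative.

I favour the first route. In milk work, acetone without base elutes these compounds from Fe3O4-PSA, so the retention familiar from weak anion-exchange cartridges cannot be assumed. Subsequent ammoniated methanol probably gets only the remainder.

Confirm this for liver by measuring every fraction of spiked and unspiked controls, with labelled standards added after elution. If it holds, sonicate the loaded particles in 2 mL of acetone for 30 seconds and submit that liquid in fluoropolymer-free packaging.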